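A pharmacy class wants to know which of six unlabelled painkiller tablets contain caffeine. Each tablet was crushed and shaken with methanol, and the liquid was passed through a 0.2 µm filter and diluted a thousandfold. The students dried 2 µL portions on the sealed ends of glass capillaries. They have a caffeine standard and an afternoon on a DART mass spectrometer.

Hold the capillaries directly in the gas stream, as usual.

**Question 1. When would direct exposure put the instrument at risk?**

It is risky when the gas can carry away bulk material. Powders scatter, and even whole tablets or dried leaves can scorch and shed into the inlet, leaving signals in later runs. Such samples can be held in the tip of a folded filter-paper cone, which retains solids while desorbed compounds pass through.

**Question 2. Which fact settles the choice for this class?**

The tablets became filtered, dilute solutions before reaching the glass. Each capillary carries only a trace of dried residue, with no tablet fragments or droplets to blow away. Paper would have nothing to retain and could weaken the signal.

**Question 3. How should the students run the samples?**

They should use positive mode, keep the capillary position constant, and run a methanol blank, the standard and each extract, with blanks after strong signals. A peak near m/z 195.088 that matches the standard and clearly exceeds the blank is presumptive evidence of caffeine.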